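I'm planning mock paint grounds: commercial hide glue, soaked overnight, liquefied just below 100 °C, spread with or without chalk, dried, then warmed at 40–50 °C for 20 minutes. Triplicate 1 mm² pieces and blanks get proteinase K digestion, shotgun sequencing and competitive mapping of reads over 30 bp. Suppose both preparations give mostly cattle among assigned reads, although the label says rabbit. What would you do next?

My first thought is whether preparation could have damaged the DNA enough to mislead me. Brief heating may shorten it, but the glue has already endured hot extraction during manufacture, and 40–50 °C for 20 minutes adds little. Chalk buffers against acid damage, though it may reduce recovery. These effects would cost me reads without turning rabbit into cattle. The two species are distant enough for competitive mapping above 30 bp to separate them well, and I get the same answer with and without chalk.

Could the cattle DNA come from reagents, such as bovine serum albumin? It would have to outnumber the glue's own DNA, and it should then appear at comparable levels in my blanks. If those contain few cattle reads, I can dismiss it.

I would take the result as most likely real, since glue sold as rabbit can be made from cattle hide. Next I would sequence the untouched glue from the same package, to confirm that the cattle signal precedes my handling, and ask the supplier about its source. Collagen peptide fingerprinting would show whether the bulk protein is bovine too. If I needed rabbit grounds, I would authenticate another batch before making more.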